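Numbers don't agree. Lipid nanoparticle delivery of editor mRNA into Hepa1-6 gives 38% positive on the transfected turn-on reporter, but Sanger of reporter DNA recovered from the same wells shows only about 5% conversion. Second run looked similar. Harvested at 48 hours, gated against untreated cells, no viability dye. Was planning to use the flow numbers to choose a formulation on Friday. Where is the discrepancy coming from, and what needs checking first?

Most likely both numbers are right, because flow counts cells and Sanger counts molecules. A transfected cell carries many reporter copies and can turn positive when only a few are edited. Your DNA prep also recovers plasmid that never reached a nucleus. And 5% is near Sanger's detection limit, so it is a rough figure.

The possibility to exclude first, though, is false positives, since those could make you choose the most toxic formulation. Stressed or dying cells autofluoresce, and a leaky reporter glows without editing. Gating against untreated cells accounts for neither.

Today, reopen your files, gate on intact singlets and plot the reporter against an unused neighbouring channel. Autofluorescence runs along the diagonal, while real signal rises mainly in the reporter channel. A distinct bright population is reassuring, whereas a dim shoulder that disappears when you nudge the gate suggests background.

Then set up one 48-hour plate by Tuesday or Wednesday. Include reporter alone and, for each formulation at the same RNA dose, reporter plus editor with either the targeting or a non-targeting guide (omit the guide if you have none). Use triplicates, a viability dye and a cotransfected marker in another colour. Transfect the reporter in bulk and split the cells so that every formulation starts alike. Gate on live, marker-positive singlets, with the threshold at about 0.5% positive in the matched control. Signal with reporter alone means leak, extra signal with control particles points to particle-related background, and signal requiring the targeting guide means editing.

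If the controls are clean, use flow on Friday. Include three doses about threefold apart and rank below saturation, considering brightness and viability alongside percent positive. Just don't report 38% as the fraction of DNA edited.

If background stays high or the leaders are close, carry the best two forward and compare them by amplicon sequencing at an endogenous site, which better predicts genomic editing. Freeze spare cells from this run so you can also deep-sequence the reporter.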